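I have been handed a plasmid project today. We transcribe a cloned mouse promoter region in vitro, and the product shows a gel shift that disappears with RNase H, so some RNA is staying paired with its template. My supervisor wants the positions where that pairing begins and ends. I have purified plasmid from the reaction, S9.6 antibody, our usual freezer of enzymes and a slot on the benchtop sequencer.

The displaced strand gives me a structure to cut, but the hybrid must survive for capture. S1 tempts me because it cuts opposite nicks, yet it can misplace boundaries even in brief digests and gives poorer strand-specific maps. Mung bean nuclease removes that strand and cleaves the junctions, leaving hybrids recoverable.

I'll use 5 U in 100 µl overnight at 37 °C, then purify, sonicate, capture and sequence, looking for stacked read starts. That dose comes from plant genomic DNA, so I'll titrate around it for sharp edges without signal loss.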